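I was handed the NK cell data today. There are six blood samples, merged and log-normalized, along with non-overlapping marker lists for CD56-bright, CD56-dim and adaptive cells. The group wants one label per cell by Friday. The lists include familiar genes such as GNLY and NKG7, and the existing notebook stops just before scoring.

Highly expressed genes differ enormously in abundance, yet `score_genes` puts them in one control bin. Each list would inherit its own offset, and one could win everywhere. I'll use Adjusted Neighborhood Scoring from the outset.

I'll sort genes by pooled mean and drop markers within the top 50. Each remaining marker gets the 100-gene window closest to it in average expression, with its own signature excluded. Per cell, I'll average the marker-minus-control differences and pick the highest signature. Before sending labels, I'll check that each score averages about zero.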